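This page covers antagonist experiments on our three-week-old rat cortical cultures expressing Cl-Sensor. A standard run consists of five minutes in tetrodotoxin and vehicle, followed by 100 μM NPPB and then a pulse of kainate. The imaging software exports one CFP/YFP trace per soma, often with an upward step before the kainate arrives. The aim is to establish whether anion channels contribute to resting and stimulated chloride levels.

1. Report the step separately. It may be real chloride, because a blocker can depolarize neurons and increase entry through unblocked routes.
2. Before blaming pH, repeat in about 8 mM external chloride, substituting gluconate. Disappearance supports influx, while persistence suggests pH or optical interference. Include a pH indicator, since substitution can alter pH.
3. Record NPPB alone in current clamp, because a 10 mV depolarization raises equilibrium chloride by about half.
4. Reapply it with voltage held constant, because the causal link remains unproven.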